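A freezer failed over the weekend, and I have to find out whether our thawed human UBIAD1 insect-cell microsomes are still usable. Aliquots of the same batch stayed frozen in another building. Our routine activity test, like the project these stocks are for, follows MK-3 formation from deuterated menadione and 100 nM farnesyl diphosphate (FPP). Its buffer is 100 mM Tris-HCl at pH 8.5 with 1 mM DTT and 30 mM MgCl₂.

A hasty verdict that this buffer suppresses UBIAD1 would get the direction of the effect wrong. Added magnesium is a problem when these microsomes make MK-4 from geranylgeranyl diphosphate, or when that reaction is compared with those of shorter donors. My only donor is FPP, whose conversion is stimulated up to 30 mM. Taking the magnesium out would probably just cost me signal.

I will run the routine test unchanged. Replicate 1 mL reactions will get 5 µg protein from either the thawed or the protected stock, with 100 nM of each substrate. After three hours at 37 °C, I will stop them with ethanol, add internal standard, extract with hexane and read MK-3 by LC-MS/MS. Retained activity is the blank-corrected rate of the thawed stock divided by that of the protected stock.

Magnesium responses vary among labs, so I will record the concentration and include a pair of unsupplemented tubes as a quick check. The decision about the thawed stock can rest on the usual ratio.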